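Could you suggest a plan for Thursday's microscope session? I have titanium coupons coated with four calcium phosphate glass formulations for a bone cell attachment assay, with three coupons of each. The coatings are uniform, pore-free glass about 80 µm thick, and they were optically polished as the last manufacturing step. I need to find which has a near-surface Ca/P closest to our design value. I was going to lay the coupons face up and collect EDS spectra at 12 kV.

Go ahead with the coupons face up. I would ask for cross-sections if you had a craggy anodized coating, or one so thin that the beam reached a different layer underneath. On those, readings from above can overstate Ca/P by an amount that changes from recipe to recipe. Your glass is optically flat and uniform through 80 µm, while the signal comes from only the top micrometer or two, so neither concern applies.

1. Give all the coupons the same thin carbon coat and ground them, since glass charges under the beam.
2. Keep the voltage at 12 kV and the working distance fixed, and check the quantification on a polished apatite reference.
3. Measure about five well-separated areas per coupon. Scan the beam over each area at modest current to limit damage.
4. Calculate each coupon's ratio as average calcium atomic percent over average phosphorus atomic percent.
5. Report each formulation's mean and standard deviation across coupons.

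Choose the formulation nearest your design value, provided its lead is larger than the scatter between coupons.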